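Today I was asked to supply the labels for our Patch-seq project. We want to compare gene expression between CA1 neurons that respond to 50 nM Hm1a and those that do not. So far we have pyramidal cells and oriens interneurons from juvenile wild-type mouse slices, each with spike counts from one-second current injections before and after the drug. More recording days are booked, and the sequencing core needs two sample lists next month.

Everything downstream depends on the labels, and these counts cannot establish that a cell is unresponsive. Somatic steps probably bypass dendritic amplification, so a neuron can keep its firing rate while becoming much easier to fire synaptically. I need new recordings.

I will cut angled parasagittal slices and record in whole-cell current clamp near −60 mV, with no blockers and no more than 50 pA of holding current. Schaffer collateral stimulation will drive pyramidal cells directly and oriens interneurons through them. For each cell, I will tune the shock until ten stimuli at 1 Hz give four to six spikes. Then comes the essential part: I apply Hm1a and test at exactly that intensity.

I expect interneuron probability to climb by roughly 0.3. Pyramidal probability should climb too, despite intact inhibition, so those cells cannot be my negative group.

Afterward I will retune to 50% firing and divide the new intensity by the old, with a ratio below one meaning greater excitability. At that matched probability I will compare thresholds, read where dV/dt reaches 10 mV/ms, and cross-check with 10 ms somatic pulses at rheobase before and after drug.

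Individual labels need more trials. For probabilities p1 and p2 and n independent trials per condition, the standard error of the change is sqrt[(p1(1−p1) + p2(1−p2))/n]. That is about 0.22 with ten trials and 0.10 with fifty. I will collect fifty and require an increase beyond both two standard errors and the range in time-matched vehicle recordings. This rule is unvalidated, so I must measure our own drift and label the remaining cells "no response detected."

I will also track the fiber volley and field EPSP slope. Hm1a may act upstream or on NaV1.2 and NaV1.3, so my labels will not measure a cell's NaV1.1 abundance.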